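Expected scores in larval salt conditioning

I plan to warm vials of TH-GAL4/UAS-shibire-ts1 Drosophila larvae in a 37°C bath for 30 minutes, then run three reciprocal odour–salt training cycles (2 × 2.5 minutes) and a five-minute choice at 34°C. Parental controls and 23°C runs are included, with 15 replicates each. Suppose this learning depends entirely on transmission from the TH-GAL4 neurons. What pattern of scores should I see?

What we physically count is where larvae stand after five minutes. Taking half the difference between reciprocal groups removes shared odour bias, so avoidance of the salt-paired odour gives a negative index, and no learning gives zero.

Could residual transmission hide the dependence? Shibire-ts1 stops vesicle recycling above roughly 29–30°C, and active terminals then run down their supply. A millimetre-thick larva follows its surroundings within seconds, and the vial should warm within several minutes, leaving much of the 30 minutes for the block to develop. The roughly 20 minutes of training and testing also stay well above threshold. The block is reversible, so we want prewarmed plates and quick transfers, but looking normal would require substantial release throughout training. That is unlikely at 34°C.

Could something else give us zero? Heat could impair performance generally, but it would pull down the heated parental controls too. Likewise, larvae express salt memory mainly when there is salt to escape, so we should run the choice on salt agarose. A plain test plate could flatten every group, including those at 23°C. If these neurons were irrelevant, we would instead see heated experimental larvae scoring like their heated parents.

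Under your assumption, we should see an index near zero only in heated TH-GAL4/UAS-shibire-ts1 larvae. Both heated parental controls and all three genotypes at 23°C should show clear aversive learning, at roughly −0.2 to −0.3, with the heated controls possibly a little weaker. Individual experimental replicates will scatter on both sides of zero. With a rough standard deviation of 0.15–0.2, our 15 replicates give a standard error of about 0.04–0.05, enough to resolve that selective loss.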